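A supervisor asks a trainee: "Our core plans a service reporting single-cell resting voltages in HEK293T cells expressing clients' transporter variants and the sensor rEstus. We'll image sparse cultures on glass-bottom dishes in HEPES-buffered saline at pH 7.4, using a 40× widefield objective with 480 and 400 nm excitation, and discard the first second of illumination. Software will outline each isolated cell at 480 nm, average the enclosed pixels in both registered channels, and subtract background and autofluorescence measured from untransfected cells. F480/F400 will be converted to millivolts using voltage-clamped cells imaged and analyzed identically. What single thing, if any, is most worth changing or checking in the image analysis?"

I need the same ratio to mean the same voltage in the calibration cells and in every client's cells. Dividing F480 by F400 largely cancels expression level and cell thickness. Registration handles channel offsets, sparse cultures limit light from neighbours, and discarding the first second deals with the initial photoswitching transient. Background and autofluorescence are subtracted, which matters most in the weaker channel, and external pH is buffered.

Outlining at 480 nm gives me brief pause, because brightness there depends on voltage. Very dim cells could be missed, but the same outline is applied to both channels, so small boundary shifts should mostly cancel.

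What lies inside that outline worries me more. Only sensor in the plasma membrane reports resting voltage, yet averaging all enclosed pixels includes sensor in the endoplasmic reticulum, Golgi and endosomes. Untransfected cells contain none of this, so their subtraction cannot remove it. The measured ratio is then a mixture of a responsive surface pool and an unresponsive internal pool, weighted by their brightness.

Does identical analysis of clamped cells rescue that? It would if the internal fraction were constant. But that fraction varies among overexpressing cells, and a misfolded or heavily expressed transporter variant could plausibly alter sensor trafficking. Two variants with the same resting voltage would then be reported as different, and imaging more cells would only make the error look more convincing. I cannot tell its size from the plan, but it could track exactly the comparison clients are paying for.

A peripheral mask will still collect some out-of-focus internal light in widefield, though it should considerably enrich the surface signal. I would therefore replace the whole-cell average with a narrow band along the plasma membrane, excluding bright internal structures, and apply it identically to both channels, the autofluorescence controls and the voltage-clamp calibration.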